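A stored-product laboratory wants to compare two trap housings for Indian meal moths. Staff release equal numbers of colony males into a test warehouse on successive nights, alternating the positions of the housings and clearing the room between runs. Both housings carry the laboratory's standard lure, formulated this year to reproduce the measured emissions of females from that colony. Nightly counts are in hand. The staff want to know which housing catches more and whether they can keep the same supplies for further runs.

A moth enters the count only if it is flying, follows the odour and is retained. To a first approximation, therefore,

expected catch = N × a × r,

where N is the number available, a is the probability of approaching the bait, and r is the probability that the housing captures an approaching moth.

The term a belongs to the bait and the population together. If a lure copies insects from elsewhere, a can be small even when N is large. That is when one should measure local emissions, build matching blends, and test omitting the classic ingredient, since even an established product can forfeit most of the possible catch.

Here the lure reproduces the emissions of the very colony being released. No difference between populations exists to depress a, and reformulation is unnecessary.

Both housings share the night and the bait, and alternation balances position, so N and a cancel:

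expected catch ratio = r₁ / r₂.

Proceed with the ordinary Poisson mixed model, count ~ housing + position + (1 | night), checking for overdispersion. Exponentiate the housing coefficient to estimate the ratio, and keep the standard lure.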